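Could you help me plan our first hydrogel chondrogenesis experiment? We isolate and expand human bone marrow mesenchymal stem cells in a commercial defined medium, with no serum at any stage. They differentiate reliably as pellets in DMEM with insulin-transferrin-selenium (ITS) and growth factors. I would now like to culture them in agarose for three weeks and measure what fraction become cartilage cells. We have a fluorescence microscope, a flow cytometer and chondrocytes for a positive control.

Keep 5% of your defined expansion medium in the induction medium for all three weeks. Without it, these cells can die in agarose even while your pellets and embedded chondrocytes thrive. The evidence is limited and concerns SPE-IV, so with another product, try 0%, 2.5%, 5% and 10%, checking both survival and differentiation.

1. Add the supplement to high-glucose DMEM containing 1% ITS, 1% penicillin/streptomycin, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 10 ng/mL TGF-β3 and 50 ng/mL BMP-2.
2. Cast 100 µL disks of 2% low-melting agarose holding 9 million first-passage cells/mL. Feed daily for three days, and every two to four days afterward.
3. Judge survival at about day 10 by live/dead staining of intact disks.
4. On day 21, digest each disk in 500 µL of 100 U/mL agarase for one hour at 37°C. Apply a fixable viability dye, fix, permeabilize and stain for cartilage-specific procollagen IIB.
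5. Count positives among live cells by flow cytometry. About half the released cells may be dead, possibly from the release itself.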